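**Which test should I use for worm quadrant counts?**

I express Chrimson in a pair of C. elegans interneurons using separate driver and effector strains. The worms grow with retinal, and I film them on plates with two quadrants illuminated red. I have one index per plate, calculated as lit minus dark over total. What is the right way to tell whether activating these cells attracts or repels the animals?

The usual choice is a t-test against zero, but that assumes your worms otherwise ignore the illumination. In Drosophila, effector-bearing empty split-GAL4 controls can approach red light although empty GAL4 controls don't, so the exact control matters. That evidence is slim and doesn't establish what worms do.

Measure your baseline using the matching empty driver with the same effector, alternating plates under identical rearing, retinal and lighting. Test the experimental mean minus the control mean, treating plates as replicates. If controls favor light, an index of zero can mean repulsion.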